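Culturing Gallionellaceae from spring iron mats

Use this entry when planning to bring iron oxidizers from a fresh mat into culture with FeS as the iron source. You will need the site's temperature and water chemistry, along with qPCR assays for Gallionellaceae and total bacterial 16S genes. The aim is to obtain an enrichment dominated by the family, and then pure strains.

Use liquid medium over an FeS-free shelf. At high dilution the family becomes a large majority, whereas a conventional semisolid overlay leaves it short of a tenth.

1. Reproduce the site's Na, K, Mg, Ca, inorganic carbon and pH, and include 0.19 mM ammonium and 0.29 mM phosphate. This outperforms modified Wolfe's mineral medium in shelf tubes.
2. Solidify 1–2 mL of medium with 0.5% agarose in a 10 mL screw-cap tube to provide a floor without FeS.
3. Combine FeS suspension and medium 1:1, add 1.3% agarose and autoclave. Set 0.5–0.8 mL on one side at about 45°. Keep part of the floor exposed, because a flat plug enriches less well.
4. Add 4.0 mL of agarose-free medium so that cells can settle. An air headspace supplies roughly 75 µM oxygen at the shelf.
5. Inoculate 100 µL of 10^-4 to 10^-6 dilutions and hold near site temperature for 14 days. Cover the whole range, since 10^-4 generally gives a minority.
6. Assay shelf precipitates by qPCR to select the highest share.
7. Pass that culture through three or four dilution series to 10^-7 to remove contaminants. Verify purity and identity, as the site's leading lineage can be missed.

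Success is not guaranteed. The advantage holds for a Gallionellaceae-rich carbonated spring near 30°C and pH 6, and seems to extend to other spring material. It is not established for sparse populations, low-oxygen populations or much hotter water.

At a different kind of site, run duplicate shelf and semisolid tubes with the same dilutions, medium and volume, plus uninoculated blanks. Compare whole-tube target copies and shares at 14 days, requiring copies well above the input. If neither grows, measure oxygen and Fe(II) at the oxides and dilute less. Continue with the shelf when it wins beyond duplicate variation, and with semisolid when it does not.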